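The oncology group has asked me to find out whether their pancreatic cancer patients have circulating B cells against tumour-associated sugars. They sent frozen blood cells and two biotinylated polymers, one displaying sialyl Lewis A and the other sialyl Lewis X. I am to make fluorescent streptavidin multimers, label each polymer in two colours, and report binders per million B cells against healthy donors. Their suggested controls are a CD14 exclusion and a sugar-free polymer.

A cell becomes fluorescent here whenever any of its receptors holds the polymer. That could be its antibody, but both sugars carry α2,3 sialic acid, so it could also be a Siglec. B cells of the second kind would survive CD14 exclusion, ignore the bare polymer and show both colours. I would mistake them for an antitumour response.

I therefore need to block before probing. Anti-Siglec-9 is my first candidate because it is used for group B Streptococcus capsules with this linkage. Even there the evidence is modest, and I must test blockers afresh for my glycans.

I will divide a sample among no blocker, 10 µg/mL unlabelled anti-Siglec-9, and antibodies to other candidate Siglecs. After a provisional 15–20 minutes on ice, I will add titrated multimers for 30 minutes and wash. A useful blocker should deplete cells binding both polymers while retaining those binding one.

With that blocker in every tube, I will count cells bearing only their polymer's unique colour pair. Persistent double binders might have cross-reactive antibodies, so I will list them apart.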